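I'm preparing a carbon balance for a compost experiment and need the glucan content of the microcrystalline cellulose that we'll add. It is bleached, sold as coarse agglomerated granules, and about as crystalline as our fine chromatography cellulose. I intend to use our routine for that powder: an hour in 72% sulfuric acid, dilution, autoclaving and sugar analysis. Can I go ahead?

You are moving a method from finely divided material to something much thicker. When a reagent has to soak inward, the interior can go undetected, and good results on easier samples give no warning. Embryologists see this when a probe stains RNA in a mouse embryo's limbs but misses it in the dense jaw, possibly through poor entry. Slicing frozen tissue reveals the missing signal.

Your granules may exclude acid in a comparable way. You would then underestimate the glucan going in, and might credit some carbon dioxide from it to the compost itself.

Change the first stage before proceeding. An hour leaves some agglomerated celluloses partly unhydrolysed, probably because penetration is slow, and similar crystallinity is no assurance. Ball-mill and dry a sample, and give 5 mg portions four hours in 50 µL of acid at room temperature. The evidence is narrow, but this recovers considerably more glucose from resistant material while xylose and mannose stay level. Include a one-hour set, which should give less glucose if your product is affected. As much as 6–7% of the dry mass may still be unassigned, so carry any shortfall into your balance as an uncertainty.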